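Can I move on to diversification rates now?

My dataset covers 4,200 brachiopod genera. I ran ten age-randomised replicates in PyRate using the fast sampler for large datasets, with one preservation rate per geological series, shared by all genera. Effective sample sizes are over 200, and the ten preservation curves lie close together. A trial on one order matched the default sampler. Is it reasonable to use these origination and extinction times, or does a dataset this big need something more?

Fossil compilations with thousands of genera have so many origination and extinction times to estimate that Metropolis-Hastings becomes impractical, which is why the faster Gibbs sampler is used. Its known hazard comes when you also add -mG, giving lineages Gamma-distributed preservation rates. Runs can then appear perfectly steady while disagreeing badly with one another, so no single run can be believed.

Your rates are shared by all genera, which means -mG is off. Under that model the two samplers give practically the same answers, and you have already made the appropriate checks. Size alone is no reason to start again, so go ahead.

Use -ginput to obtain the mean times from each replicate and pass them to LiteRate, since diversification rates taken straight from Gibbs runs have reduced resolution. Try 200 million iterations first, confirm convergence, remove burn-in and combine the ten outputs. Your methods should mention the assumption that brachiopod genera living at the same time were equally likely to be preserved, because well-behaved chains do not test it.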